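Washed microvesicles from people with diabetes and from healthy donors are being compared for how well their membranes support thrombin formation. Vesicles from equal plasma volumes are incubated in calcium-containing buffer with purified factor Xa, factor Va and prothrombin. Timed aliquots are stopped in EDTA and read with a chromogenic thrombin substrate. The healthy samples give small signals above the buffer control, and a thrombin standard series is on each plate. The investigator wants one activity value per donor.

Calculate each donor's initial rate of thrombin formation, subtract the blank, and compare the groups in the usual way. The reaction mixture needs no change.

The calculation follows from the chemistry. Factors Xa and Va assemble on exposed phosphatidylserine and convert prothrombin to thrombin. With the proteins in sufficient supply, available membrane limits the rate. Thrombin accumulates almost linearly at first, so its concentration at time t is T(t) = T(0) + vt, where v measures membrane activity.

Small signals from healthy vesicles do call for caution in a different arrangement, where vesicles are the sole trigger in pooled plasma. That plasma supplies tissue factor pathway inhibitor, which delays weak samples until their curves are incomplete and unreliable. One then blocks it with antibodies and collects the pool in low-contact-activation tubes to keep the blank flat. These wells, though, contain purified factors in buffer. There is no plasma pool to supply the inhibitor or undergo contact activation, and no curve has to return to baseline.

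The ordinary steps are therefore sufficient.

1. Plot absorbance change per minute against concentration for the thrombin standards, and fit a calibration line.
2. Use that line to convert each stopped aliquot to thrombin concentration, allowing for dilution.
3. Fit thrombin against incubation time over the early, linear interval to obtain v.
4. Subtract the rate of the vesicle-free control, giving v(net) = v(sample) − v(blank).
5. Confirm that replicates agree and that halving the vesicle dose roughly halves the net rate. Dilute any sample that saturates the assay.
6. Express the net rate per volume of original plasma, and compare groups with one value per donor.

A small, repeatable rate here simply means that the sample offers little procoagulant surface. Report it as membrane support for prothrombinase, since the assay does not measure initiation by tissue factor or the contact pathway.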